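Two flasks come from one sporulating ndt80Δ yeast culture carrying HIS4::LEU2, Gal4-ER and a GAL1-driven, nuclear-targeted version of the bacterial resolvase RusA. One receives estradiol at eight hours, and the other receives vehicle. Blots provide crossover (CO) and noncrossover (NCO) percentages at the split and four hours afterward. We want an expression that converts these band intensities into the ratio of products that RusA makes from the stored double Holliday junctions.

Let resolution of stored junctions contribute C crossovers and N noncrossovers. Our target is C/N.

Because breaks continue during arrest, the vehicle flask gains B noncrossovers from young intermediates. Suppose RusA also cuts those intermediates, preventing D of these NCOs and producing c COs and n NCOs instead. This cleavage is inferred rather than directly demonstrated. Ignoring the small CO background, the induced flask gains C + c COs and N + B − D + n NCOs. Subtraction yields:

Apparent ratio = (C + c) / (N − D + n)

B cancels, but D remains. For an unbiased enzyme, set C = N and c = n = D/2. The expression becomes (N + D/2) / (N − D/2), which reaches three when D equals N. The two flasks cannot reveal D, so we must eliminate it experimentally while preserving the stored junctions. That rules out removing Sgs1 throughout meiosis, since their efficient formation requires it.

The procedure follows from these conditions.

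1. Make breakage switchable with REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1.
2. Build up junctions until 80–85% of cells show complete Zip1 synapsis, at roughly seven hours, then add 1 µg/mL rapamycin to one portion and vehicle to another.
3. Let existing breaks clear for about an hour, confirming the timing in a pilot.
4. Sample, give each portion 4 µM β-estradiol or vehicle in separate flasks, and follow them to twelve hours.
5. Track junctions using psoralen crosslinking and XhoI, and products as lane percentages using XhoI plus NgoMIV.
6. Require flat junction and product curves with rapamycin alone. If they drift, check depletion and postpone induction.

Now B is approximately zero, and so are D, c and n. Within the doubly treated flask:

C/N = (CO at twelve hours − CO at induction) / (NCO at twelve hours − NCO at induction)

A value near one indicates unbiased cutting, although duplicates at a single hotspot resolve only large departures from it.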